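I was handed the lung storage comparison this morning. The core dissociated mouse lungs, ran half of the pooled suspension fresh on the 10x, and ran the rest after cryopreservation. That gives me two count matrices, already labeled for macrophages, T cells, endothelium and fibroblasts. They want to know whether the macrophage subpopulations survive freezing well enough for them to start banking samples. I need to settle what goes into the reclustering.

I should keep Cmss1 and Cdk8 out of the PCA, along with Gm42418 and Malat1, and search the other lineages for genes that behave like them. My habitual mitochondrial, ribosomal, sex and dissociation lists would never catch that pair. Both can run high across a single mouse library, and I might then blame freezing for splitting a macrophage population.

The search has to come before subsetting. I'll compute frozen versus fresh fold changes in each lineage, then intersect the genes that more than double, and separately those that fall by more than half. If T cells and fibroblasts share a few miscellaneous hits with everything else, those join my exclusions. A coherent response stays, because it could be just what the core needs to know.

Once I've checked the symbols, I'll edit only the variable features and keep every count. These genes are suspects from observation alone, so I'll cluster both ways and inspect loadings, markers and library mixing. My report must also say that separating storage from batch will take replicate libraries.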